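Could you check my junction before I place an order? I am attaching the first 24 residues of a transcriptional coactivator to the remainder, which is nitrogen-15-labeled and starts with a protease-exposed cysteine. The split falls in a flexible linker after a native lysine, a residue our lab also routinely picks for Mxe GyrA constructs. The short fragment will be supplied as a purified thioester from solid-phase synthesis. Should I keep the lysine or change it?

Routinely picking Lys can backfire with Mxe GyrA fusions, because nearly half may hydrolyze inside warm cells. There I would start with Gly and 200 mM MESNA, checking a pilot gel because results vary among labs. Your thioester is synthetic, however, so it never encounters an intein or a cell. Keep the native lysine. Confirm both fragments by mass, run a small ligation near neutral pH and as close to 1 mM as solubility permits, then scale up and assay the product's function.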